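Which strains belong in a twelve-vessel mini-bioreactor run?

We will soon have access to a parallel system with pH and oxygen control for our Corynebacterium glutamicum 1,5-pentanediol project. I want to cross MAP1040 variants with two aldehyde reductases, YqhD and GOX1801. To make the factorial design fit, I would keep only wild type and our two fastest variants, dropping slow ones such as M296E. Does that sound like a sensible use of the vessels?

Put M296E back. Despite a roughly tenfold lower kcat/Km and an undistinguished flask titer, it beats wild type by about half in batch fermentation, with around double the biomass and no residual acid. Its slower turnover probably limits the buildup of toxic aldehyde. A design containing only fast enzymes cannot show you whether less activity pays.

Make your three levels wild type, wild type with a weaker promoter, and M296E. Crossing these with both aldehyde reductases in duplicate fills twelve vessels. Run them in batch, and collect a time series of product, acid, biomass and chemically trapped aldehyde.

Compare the three within each aldehyde reductase background. Where both reduced-activity strains win, begin the next round with variants ranging from slow to fast, accepting any that match wild-type flask titer however much acid they leave. Where neither wins, prefer the fast enzyme and work downstream.

Then check the leader in fed-batch. M296E with YqhD stalls there and builds up acid, whereas GOX1801 clears the acid and approximately doubles the titer. Keep both aldehyde reductases, and give up the two fast variants for this round.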